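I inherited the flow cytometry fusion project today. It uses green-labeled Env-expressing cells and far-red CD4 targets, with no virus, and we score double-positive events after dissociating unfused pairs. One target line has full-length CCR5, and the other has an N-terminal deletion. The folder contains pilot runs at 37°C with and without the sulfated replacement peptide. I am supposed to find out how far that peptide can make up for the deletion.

The cytometer only sees the endpoint, so I need to think about the incubation. Peptide binding is fast. Engaging the deleted receptor seems to take hours and to need peptide already bound, and at 37°C Env probably decays in the meantime. A cool pause should help, but spiking in peptide near its end would waste the pause.

So I will put in 200 μM peptide when the cells meet and leave it there. I will find each line's warmest nonfusing temperature, probably 27°C for the deletion with peptide and 18°C for full-length. Sharing the 18°C bath would slow the very step I want. Tubes get two hours there, then two at 37°C.

With P as the double-positive fraction of targets at a fixed cell ratio, my percent rescue is 100 × [P(deletion with peptide) − P(deletion alone)] / P(full-length).

Saturating gp41 inhibitor added just before warming will expose leaky arrest or leftover doublets. I should also stain for receptor density and extend the pause until rescue levels off. This timing is supported by just one Env, so I will run late-peptide and straight-37°C tubes too.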